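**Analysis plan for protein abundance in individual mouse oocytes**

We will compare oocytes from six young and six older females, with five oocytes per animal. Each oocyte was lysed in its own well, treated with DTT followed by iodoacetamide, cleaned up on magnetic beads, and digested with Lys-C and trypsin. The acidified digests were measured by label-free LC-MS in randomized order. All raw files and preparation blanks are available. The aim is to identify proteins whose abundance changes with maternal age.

The search settings must match the state of the cysteines. Cysteine peptides go missing when a one-well digest omits both reduction and alkylation, leaving them in disulfides or open to oxidation. For directly injected digests, DTT in the mix, prompt acidification and a search for unmodified cysteine can recover them, although results vary among labs and need a local comparison with and without DTT.

These oocytes received DTT and then iodoacetamide. Their cysteines are already capped, so the conventional search is correct, and we will proceed as follows.

1. We will search the mouse reference proteome and common contaminants with tryptic specificity, allowing two missed cleavages.
2. We will set cysteine carbamidomethylation (+57.021 Da) as fixed, with methionine oxidation and protein N-terminal acetylation as variable modifications. Treating cysteine as unmodified would discard the capped peptides.
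3. We will control false discoveries at 1% for both precursors and proteins.
4. We will review identification counts, total signal, missed cleavages and the share of cysteine peptides in each run. Samples resembling blanks will be excluded before age labels are examined.
5. We will log-transform and median-normalize protein intensities, then inspect them for drift with injection order.
6. We will test proteins quantified in at least half the oocytes of each age group. Proteins detected mainly in one group will be listed separately.
7. We will fit a mixed model for each protein, with age as a fixed effect and female as a random effect, because oocytes from one animal are not independent.
8. We will report fold changes, confidence intervals and Benjamini–Hochberg adjusted p-values, using a threshold of 0.05.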